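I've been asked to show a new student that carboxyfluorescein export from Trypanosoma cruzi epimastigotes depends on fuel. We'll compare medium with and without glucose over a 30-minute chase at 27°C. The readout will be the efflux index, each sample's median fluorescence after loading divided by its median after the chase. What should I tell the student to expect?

Unequal loading is the obvious worry, but each sample is divided by its own starting brightness when its loss is worked out.

I do pause at measuring a rate under growth conditions. If the active sample barely changes, suppressing it shows next to nothing. Azide and probenecid are easily missed at 27°C and much clearer at 37°C, probably because warm controls export faster.

That trouble needs a treatment whose contrast is weak in the cool, though, and mine is glucose against none, read by efflux index. This comparison works at both temperatures, with glucose raising the index about twofold or more. I have no need of a warm arm to show it.

I'll stay at 27°C, load with 5 µM dye for 30 minutes, ice the starting aliquots and run the chase. The student should expect the fed cells to have at least roughly double the index.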